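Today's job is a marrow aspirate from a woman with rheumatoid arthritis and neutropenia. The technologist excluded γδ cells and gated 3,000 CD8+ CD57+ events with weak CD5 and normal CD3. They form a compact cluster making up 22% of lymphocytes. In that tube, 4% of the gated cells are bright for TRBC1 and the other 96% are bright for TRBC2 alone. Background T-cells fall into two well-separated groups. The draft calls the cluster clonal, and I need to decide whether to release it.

What could make a compact cluster misleading? The case I know is a dim subset in a tube stained for TRBC1 alone. That is a common artefact, seen in benign samples too, and it has to remain indeterminate pending better evidence. Here TRBC2 was in the same tube, and the cells are clearly positive for it. Nobody has inferred an isoform from faint or missing staining, so I can read the result as usual.

Dividing 96 by 4 gives a TRBC2-to-TRBC1 ratio of 24, far beyond the upper cutoff of 5.7. The gate rests on CD8, CD57 and CD5, so it did not predetermine that answer. There are ample events, and the background confirms that both antibodies worked. With normal surface CD3 and bright TRBC2, I have no reason to request cytoplasmic staining.

I will release the report as a TRBC2-restricted CD8+ population comprising 22% of lymphocytes, consistent with a clone. Whether it represents large granular lymphocytic leukaemia depends on the full phenotype, morphology, blood counts and clinical course.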